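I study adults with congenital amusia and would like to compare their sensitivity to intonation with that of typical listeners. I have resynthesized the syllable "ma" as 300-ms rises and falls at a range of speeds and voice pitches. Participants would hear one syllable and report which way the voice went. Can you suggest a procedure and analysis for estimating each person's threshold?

Ask them to pick the odd syllable out. When judging a lone glide, people mix its direction with its overall height, even if voice pitch varies unpredictably. A sharp fall from a high onset may be reported as a rise. If your groups rely on height differently, that could pass for a difference in sensitivity.

Choose one base pitch per trial and set the upper endpoint to base × 2^(0.3r), for r octaves/s. Generate both contours between those endpoints, keeping the syllable otherwise identical. Play either contour first, follow it with both in random order, and ask which changed.

After easy practice, mix speeds in twofold steps, with ten trials per speed and direction. Suitable speeds for amusia are uncertain, so extend the series until it brackets each person's transition.

Model each target direction with a Weibull function of log speed, leaving room for lapses. Add the z-scores of the fitted accuracies and report where this d′ reaches 0.77, about 65% correct in both directions. Before comparing groups, check that higher voices do not favor rises while penalizing falls.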